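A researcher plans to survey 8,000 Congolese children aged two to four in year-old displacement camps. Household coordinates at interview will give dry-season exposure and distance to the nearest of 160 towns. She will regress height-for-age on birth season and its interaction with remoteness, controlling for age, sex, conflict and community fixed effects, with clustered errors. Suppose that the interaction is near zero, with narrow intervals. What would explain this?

My first thought is that remoteness might not modify the effect of birth season, but I need to check whose remoteness is being measured. These children are two to four and the camps are a year old, so essentially all of them spent gestation and infancy somewhere else. Their coordinates describe the camp.

How much would that matter? A few movers in an ordinary survey would dilute the estimate slightly, but here everyone has moved. Unless camp remoteness closely tracks home remoteness, which I doubt when families flee towards safety and aid, both comparison groups contain a mixture of remote and near origins. Their seasonal gaps will then look alike. Dry-season exposure may survive short moves better, since climate varies over larger distances. Camp fixed effects cannot recover origins, and 8,000 children can give narrow intervals around a heavily diluted estimate.

I think the likeliest explanation is exposure misclassification, which would push the interaction towards zero even if the true one were substantial. The result would say little about remoteness at birth. She should collect each child's residence during pregnancy and infancy, with dates of moves, and rebuild distance, season and community effects from those locations.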